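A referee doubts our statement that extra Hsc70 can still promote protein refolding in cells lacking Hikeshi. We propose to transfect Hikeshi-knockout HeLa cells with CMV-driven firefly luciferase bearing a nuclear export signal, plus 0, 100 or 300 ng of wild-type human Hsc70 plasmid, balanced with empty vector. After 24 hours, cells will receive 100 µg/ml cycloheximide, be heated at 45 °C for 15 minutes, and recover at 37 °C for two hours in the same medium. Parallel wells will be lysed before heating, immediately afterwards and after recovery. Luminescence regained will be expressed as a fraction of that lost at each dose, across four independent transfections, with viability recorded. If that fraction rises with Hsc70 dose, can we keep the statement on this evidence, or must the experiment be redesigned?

The main question is whether regained light represents refolding. New synthesis would mimic it, but 100 µg/ml cycloheximide is present throughout heating and recovery. Extra plasmid could alter reporter expression, but total DNA is balanced and each dose is normalized to its own loss. Hsc70 could also protect luciferase during heating, but the immediate reading removes surviving activity from the recovery term. If it keeps denatured enzyme in a recoverable state, that is part of how a chaperone promotes refolding.

Much milder heating would leave too little loss to measure, while much harsher heating would kill cells and aggregate the enzyme irreversibly. Fifteen minutes at 45 °C should inactivate luciferase extensively, and dose-dependent recovery would itself show that recoverable enzyme remains. The recorded viability would expose differential survival. Similarly, a very short recovery would show little refolding, and a very long one would add turnover and cycloheximide toxicity. Two hours lies reasonably between them.

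Too little added Hsc70 would disappear against the abundant endogenous pool, while too much could outstrip its co-chaperones and hold substrate unproductively. Either could make a flat or falling response ambiguous, but neither explains away a rising one.

Location is the remaining concern. Hikeshi carries Hsc70 into the nucleus during heat stress, so a nuclear reporter would confound chaperone activity with access to the substrate. The export signal places luciferase in the cytoplasm, where Hsc70 is available without Hikeshi, and therefore suits the claim. A wild-type comparison would be needed to claim normal efficiency, but the statement says only that extra Hsc70 can still help, for which knockout cells given empty vector are the right control.

No redesign is needed. A consistent rise across the four transfections would support the statement with good confidence, worded as showing that extra Hsc70 promotes refolding of heat-inactivated cytoplasmic luciferase in cells lacking Hikeshi.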